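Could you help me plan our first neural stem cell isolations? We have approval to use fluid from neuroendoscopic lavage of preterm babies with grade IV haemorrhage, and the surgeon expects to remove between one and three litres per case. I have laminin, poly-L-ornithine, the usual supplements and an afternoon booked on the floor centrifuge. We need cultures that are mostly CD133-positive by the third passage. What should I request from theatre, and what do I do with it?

The fluid standing in the ventricles before flushing produces cultures more than twice as rich in CD133-positive cells as the litres that follow. That advantage is present even after three passages, so concentrating the entire collection would probably work against your goal.

Your most important step is to brief the surgeon beforehand. Request a gentle draw from the outflow channel into a 50 mL syringe while the Ringer's solution is still off. Have it capped and labelled, and never top it up with washings.

Pellet that sample by itself (370 × g, 10 minutes). Resuspend it, red cells included, in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF2 and 10 ng/mL LIF. Plate on poly-L-ornithine/laminin, trying several densities because the best starting value is unknown. Change the medium at 24 to 48 hours, and reseed at 12,000 cells/cm² when passaging.

The supporting evidence is thin, so for your early donors, grow some washings separately and compare CD133 within each baby at passage 3.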